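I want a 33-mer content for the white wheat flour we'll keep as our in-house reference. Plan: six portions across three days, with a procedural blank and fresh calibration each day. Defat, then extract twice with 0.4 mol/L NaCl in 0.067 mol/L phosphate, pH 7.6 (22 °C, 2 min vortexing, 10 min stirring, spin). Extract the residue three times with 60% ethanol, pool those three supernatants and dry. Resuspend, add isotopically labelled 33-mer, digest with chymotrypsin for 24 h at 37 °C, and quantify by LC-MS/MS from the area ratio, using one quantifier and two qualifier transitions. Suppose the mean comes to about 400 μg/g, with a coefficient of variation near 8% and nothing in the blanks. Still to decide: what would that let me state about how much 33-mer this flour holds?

If this value proved wrong despite clean blanks and good precision, the cause would be a consistent loss that the labelled peptide never experiences.

The salt washes are one candidate, but gliadins are very poorly soluble in 0.4 mol/L NaCl near neutral pH. Losses would have to approach a tenth to matter, and a few percent is a more plausible rough estimate. The discarded residue is a better candidate, because some α-gliadins have an extra cysteine and join ethanol-insoluble glutenin polymers. In unheated flour these are a minority, so three extractions should recover most of the target. Finally, the standard cannot report incomplete release from protein, although 24 hours of digestion on an accessible N-terminal region makes a large shortfall unlikely. All three would bias the result downwards, probably modestly.

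You can state that the flour yields about 400 µg/g of 33-mer on chymotryptic digestion of its ethanol-extractable gliadin, with a within-laboratory CV of about 8% across six portions and three days. Specify the moisture basis. That is a sound assigned value for an in-house reference. Keep the method in the wording, since the peptide exists within proteins in the flour, total sequence content may be somewhat higher, and the 8% describes precision only.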